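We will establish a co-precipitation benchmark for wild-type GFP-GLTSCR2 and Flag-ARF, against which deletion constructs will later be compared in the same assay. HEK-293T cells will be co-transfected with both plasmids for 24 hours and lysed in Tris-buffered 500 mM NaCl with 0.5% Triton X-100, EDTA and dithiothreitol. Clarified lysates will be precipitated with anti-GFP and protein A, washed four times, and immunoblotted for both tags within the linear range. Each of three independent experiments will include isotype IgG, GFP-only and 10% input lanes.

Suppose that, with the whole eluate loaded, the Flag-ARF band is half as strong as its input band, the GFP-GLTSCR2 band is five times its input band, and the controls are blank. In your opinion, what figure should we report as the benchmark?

Let's put both bands on the same scale. The input lane holds 10% of the lysate used, so a Flag-ARF band half as strong means we recovered 5% of the soluble ARF. A GFP-GLTSCR2 band five times its input means we recovered 50% of the bait. Each protein is compared with itself, so differences between the two blotting antibodies cancel.

We might worry that overexpression drives an association that would be rare at native concentrations. That would matter for a claim about endogenous complexes, but we are comparing constructs under the same conditions. Blank IgG and GFP-only lanes, along with survival in 500 mM salt, also argue against general stickiness. We do need comparable expression when the deletions arrive, because the bound fraction depends on concentration.

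We could also lose complexes during four washes, or leave some of these nucleolar proteins in the pellet. Either could make our figure differ substantially from the bound fraction in cells, but neither invalidates a benchmark defined by this protocol and measured against clarified input.

So we report that 5% of input Flag-ARF co-precipitates at 50% bait recovery, giving a bait-normalised benchmark of 0.05/0.50 = 0.10, or 10%. We calculate this for each experiment and express each deletion relative to wild type run alongside it. The figure is a normalised recovery and does not tell us the number of ARF molecules per GLTSCR2.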